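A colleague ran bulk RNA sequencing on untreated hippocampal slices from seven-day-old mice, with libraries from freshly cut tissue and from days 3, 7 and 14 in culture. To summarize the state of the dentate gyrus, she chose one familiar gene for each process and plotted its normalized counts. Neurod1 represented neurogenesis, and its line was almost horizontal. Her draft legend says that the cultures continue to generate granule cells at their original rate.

The legend does not follow from the plot. Neurod1 identifies a stage of differentiation in the intact brain, but cultured slices can retain nearly all of the transcript while losing some nine-tenths of their granule cell production. Sequencing samples the same pooled RNA as qPCR and inherits the same problem. Maturing neurons might fail to silence the gene, although that idea is untested.

She should redraw the panel with Dcx and Hes5. For each gene, she should divide normalized counts by the fresh-tissue mean and multiply by 100. A fall to about 50% by day 3, and to 20–30% afterward, would fit declining neurogenesis. These rough guides have limited support, and they cannot be converted into birth rates because they understate the loss.

Any claim about production needs cells to be counted. In matching cultures, she should start a 48-hour BrdU pulse on either day 0 or day 7, fix 14 days after each pulse ends, and score BrdU/Prox1 double-positive cells per dentate area. If the later pulse yields far fewer, Neurod1 must go as her indicator.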